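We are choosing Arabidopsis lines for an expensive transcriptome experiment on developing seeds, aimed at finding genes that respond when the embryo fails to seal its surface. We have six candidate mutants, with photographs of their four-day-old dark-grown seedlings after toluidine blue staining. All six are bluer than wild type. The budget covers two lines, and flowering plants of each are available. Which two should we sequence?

Work out first how a seedling becomes blue. Its barrier reflects what the embryo built plus whatever happened after germination, including rapid expansion that may strain a weak cuticle. Two histories therefore give the same photograph: the embryo never sealed, or it sealed and the barrier failed later. You want only the first, so you must measure before germination.

How much earlier? Wild-type cuticle looks continuous at heart stage, yet permeability only starts falling around mid torpedo. Before that, everything stains. The useful window is therefore late, when embryos fill the seed but have not dried.

The procedure follows. Locate that age by staining a wild-type series, harvest siliques from dated flowers, and confirm that each mutant has reached the same stage. Dissect out the embryos, discard injured ones, and immerse the rest in baskets for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. Rinse five times in tap water. Score many, since perhaps only half of a defective line's embryos will stain. Sequence lines whose embryos take up dye while wild type largely excludes it.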